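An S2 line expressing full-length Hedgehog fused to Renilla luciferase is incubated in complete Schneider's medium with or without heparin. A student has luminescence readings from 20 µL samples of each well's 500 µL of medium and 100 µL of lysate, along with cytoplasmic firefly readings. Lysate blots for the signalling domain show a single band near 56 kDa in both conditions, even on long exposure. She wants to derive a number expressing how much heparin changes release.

Begin with the molecules that produce the light. A well contains an amount S of released fusion, M of mature fusion in the cells, and P of uncleaved precursor. If each gives the same signal per molecule, the ratio of total medium activity to total lysate activity is R = S/(M + P).

Writing the processed fraction as f = M/(M + P) gives R = f × S/M. This matters when overexpression outruns the cholesterol that fly cells obtain from serum. Hedgehog needs cholesterol to cleave itself, so precursor builds up, f falls, and release looks poor. Such cultures need cholesterol added before and during expression.

Here, precursor would appear near 80 kDa, and both conditions show only the processed 56 kDa form. Thus f is effectively 1 and R = S/M. The existing medium supports complete processing, and the ordinary ratio can be used as it stands.

1. Subtract the matching blank from each medium and lysate reading, using readings within the instrument's linear range.

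2. Scale each sample to its whole compartment. The medium factor is 500/20 = 25, and the lysate factor is 100/20 = 5.

3. For each well, calculate R = (25 × medium reading)/(5 × lysate reading). Dividing by lysate activity allows for differences in the amount of reporter between wells.

4. Inspect the firefly readings for signs that heparin harmed the cells, since damaged cells can spill reporter.

5. Within each independent experiment, divide the mean R with heparin by the mean R without it. The volume factors cancel in this quotient.

6. Average the logarithms of these quotients, calculate a confidence interval, and convert back to a fold change.

A value above 1 means that heparin increases the Hedgehog found in the medium relative to mature Hedgehog in the cells. She can calculate it from the data she already has.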